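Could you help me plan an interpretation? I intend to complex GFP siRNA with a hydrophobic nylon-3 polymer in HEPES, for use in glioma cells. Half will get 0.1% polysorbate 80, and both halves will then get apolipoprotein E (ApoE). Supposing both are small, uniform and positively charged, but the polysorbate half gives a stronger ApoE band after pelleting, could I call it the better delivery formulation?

You would be using an early milestone to vouch for a whole process. That tends to exaggerate success, since anything going wrong afterwards is invisible. Fly geneticists meet this when actin cones move properly along developing sperm, yet leave them without their individual membranes.

Your band likewise records progress, showing that ApoE has attached in buffer. Entry and silencing still lie ahead, and ranking by the band would probably make you discard the half that works.

With these polyplexes, polysorbate can improve ApoE binding while cutting uptake by over 90%, with no warning from size or charge. The complexes may disintegrate in culture medium, but this hasn't been shown.

Make your working batch without surfactant, giving it 12.5 µg/mL ApoE for an hour at room temperature. Your polymer should benefit considerably more than polyethyleneimine would. Judge it against uncoated polyplexes and free siRNA, using GFP knockdown and 24-hour uptake of labelled siRNA, with surface fluorescence quenched.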